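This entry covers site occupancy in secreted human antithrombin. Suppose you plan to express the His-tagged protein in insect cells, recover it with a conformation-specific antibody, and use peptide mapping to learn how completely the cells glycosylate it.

Your capture depends on folding, while your question covers all secreted antithrombin.

1. Split one harvest between antibody capture and Ni-NTA with size exclusion. For BG505 Env, PGT145 capture reads over 20% higher at a few sites, and antithrombin may or may not follow suit.
2. Compare every site, because distance from the epitope guarantees nothing.
3. Recheck gaps beyond measurement error in another harvest, to exclude chance.
4. Label persistent differences by route, as either figure might be nearer the truth. Report both for secretion, and use the production route's value for a reagent batch.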